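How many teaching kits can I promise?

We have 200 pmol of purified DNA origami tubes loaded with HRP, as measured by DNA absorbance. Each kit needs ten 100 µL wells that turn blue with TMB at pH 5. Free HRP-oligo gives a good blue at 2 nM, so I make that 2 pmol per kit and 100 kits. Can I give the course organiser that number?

Promising 100 could overstate your supply many times, because it assumes each tube matches one free enzyme. Open tubes can be roughly fivefold slower with oPD at pH 5, and worse with TMB. Conversely, well-loaded closed cages can approach tenfold faster turnover with ABTS at pH 7.5. Results are mixed and unexplained, so test yours first.

In the kit's buffer and TMB, measure blank-corrected initial rates. Calculate r as rate per mole of origami divided by rate per mole of free conjugate. Use 2/r nM, confirm the blue at reading time, and promise 100 × r kits, less pilots and spares.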